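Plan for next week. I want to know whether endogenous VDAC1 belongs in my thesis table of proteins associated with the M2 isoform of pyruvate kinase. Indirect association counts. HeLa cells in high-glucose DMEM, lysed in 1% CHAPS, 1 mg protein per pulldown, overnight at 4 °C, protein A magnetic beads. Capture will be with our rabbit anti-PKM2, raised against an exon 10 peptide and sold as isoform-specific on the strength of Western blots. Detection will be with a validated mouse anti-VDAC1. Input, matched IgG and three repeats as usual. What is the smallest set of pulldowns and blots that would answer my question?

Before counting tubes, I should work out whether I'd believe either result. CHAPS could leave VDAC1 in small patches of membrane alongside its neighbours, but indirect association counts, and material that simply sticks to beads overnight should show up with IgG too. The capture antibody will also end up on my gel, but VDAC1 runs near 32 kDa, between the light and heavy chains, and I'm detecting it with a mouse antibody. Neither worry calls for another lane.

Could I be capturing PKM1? The M1 exon resembles exon 10, and selectivity on unfolded protein doesn't establish selectivity in a lysate. HeLa is mostly M2, but beads concentrate what they bind, and a small pool of PKM1 could carry enough VDAC1 to give a band. IgG would still be blank, so I'd risk crediting the wrong isoform three times over.

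Finding PKM1 in the eluate wouldn't settle it, since it might have arrived in mixed oligomers with PKM2. I need lysate with no PKM2 in it, from an M2-specific knockout.

So each repeat gets anti-PKM2 and IgG pulldowns from wild-type and knockout cells, with inputs and eluates blotted for VDAC1, PKM2 and, on a duplicate membrane, PKM1. I'll list VDAC1 if its enrichment disappears in the knockout while its input holds up. If it still comes down with PKM1, the antibody cross-reacts, and the entry must read "isoform unresolved".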